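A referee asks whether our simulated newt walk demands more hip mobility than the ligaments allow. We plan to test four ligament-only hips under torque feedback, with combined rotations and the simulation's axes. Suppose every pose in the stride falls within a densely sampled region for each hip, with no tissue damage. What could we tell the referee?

You are using a few preparations to stand for a species, and limits obtained that way may be too narrow. Salamander walking can pass cadaver hip extension by roughly 20°, for uncertain reasons, so a gait lying outside can be wrongly dismissed.

Your envelopes may be too narrow as well, but your gait would already be inside all four. Finding additional range could not remove a pose that each hip has reached undamaged.

Give the straightforward answer, without widening limits or testing further. Say that every required pose was attained in every specimen, so ligament mobility offers no objection to this walk. That answers the referee without claiming that newts actually use it.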